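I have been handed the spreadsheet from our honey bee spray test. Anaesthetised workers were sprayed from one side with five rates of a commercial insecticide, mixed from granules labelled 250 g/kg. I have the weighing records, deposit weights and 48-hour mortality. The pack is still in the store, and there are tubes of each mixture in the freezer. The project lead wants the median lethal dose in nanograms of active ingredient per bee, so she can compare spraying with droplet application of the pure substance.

My first impulse is to convert the listed rates straight to doses per bee. But every rate rests on that 250 g/kg, which nobody measured. A pack can be roughly a quarter under strength or more than a third over. That would shift all the doses together, leaving a tidy curve and a false difference between application methods. Evidence on how often this happens is thin, so I need a figure for our own pack.

First, and most important, I will have three representative portions assayed by validated chromatography against a certified standard. I will check recovery and replicate agreement, and repeat anything surprising.

Second, I will have the frozen mixtures analysed. I must find out whether they were taken from stirred liquid at loading and stored with spiked stability controls. Otherwise, storage losses could pass for weak mixtures. If they disagree with the pack assay, I will look for settling, degradation, or a mixing or analytical error.

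Third, I will check the deposits recorded before, during and after the series, converting with 1 µL/cm² = 100 L/ha.

Fourth, I will calculate each delivered rate in g/ha as measured concentration (g/L) × measured deposit (L/ha).

Only then will I estimate ng/bee as 10 × delivered rate × 1.05 cm² and refit the curve. That area is an average for workers sprayed this way, and it can be off by around half for a particular product. Residues from extra bees frozen straight after spraying would give a product-specific dose.

If the tubes prove unusable, I will propose a rerun, weighing grams of product as 1000 × target rate (g/ha) × batch volume (L) ÷ [deposit (L/ha) × assayed content (g/kg)]. Until I have analytical results, any dose I send her will be marked nominal.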